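An activity stain is supposed to reveal the working hydrogenase complexes in a gel. These enzymes consume hydrogen, and under the few percent in an anaerobic chamber, even a major form can stay invisible, probably because it needs more gas than its neighbours.

Now take the enzyme CaMKII, whose clusters are collected by centrifugation. A spin that pellets the alpha form leaves most beta clusters suspended, probably because they're smaller or looser. Both methods turn "less" into "none".

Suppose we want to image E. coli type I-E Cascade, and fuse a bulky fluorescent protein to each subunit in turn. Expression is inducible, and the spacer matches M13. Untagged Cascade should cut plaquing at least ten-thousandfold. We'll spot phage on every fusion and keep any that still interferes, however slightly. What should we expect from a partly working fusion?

You might predict a partial drop. But again we're borrowing conditions from the strongest performer, and below a threshold the signal vanishes. Untagged Cascade is our alpha, and the hampered fusion is our beta or missing band. It may show no protection whatever, and we'd discard it.

Plaques can overlook weak interference, probably because they grow through many infection cycles, whereas a colony hinges on plasmid establishment in one cell. So where those biochemists turn up the gas or the rotor, we change assays, although the parent's effect on plasmids is only about a hundredfold.

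Induce first, prepare three competent batches, and electroporate target, escape-mutant and empty plasmids. The evidence is slim, so include a known weakened variant beside the parent and no-spacer controls. Keep each fusion that reproducibly loses colonies with the target alone, relative to the no-spacer strain.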